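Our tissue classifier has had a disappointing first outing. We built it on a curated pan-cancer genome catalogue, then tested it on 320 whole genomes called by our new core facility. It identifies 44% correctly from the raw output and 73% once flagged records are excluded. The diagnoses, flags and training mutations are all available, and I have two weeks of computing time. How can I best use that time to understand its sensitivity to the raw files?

Most people would first try a sturdier architecture, assuming that the errors are everywhere. Yet attention networks, count-based networks and random forests can all degrade, and most of the loss may trace to one systematic miscall. Spend your time locating it.

Freeze the model and set some tumours aside. In the remainder, tabulate flagged, passing and training mutations over the 96 trinucleotide classes, matching by cancer type. Take the classes in greatest excess across unrelated cancers and see whether they sit in repeats, such as guanine runs.

Now exclude just one suspect's flagged records at a time. Rescore, averaging runs if inputs are subsampled, and express the improvement as a fraction of what full filtering achieves. A single exclusion can deliver something like four-fifths, though that has not been established across pipelines.

Retest the winner in the reserved tumours against an equally large exclusion of other flagged records. Without a winner, combine exclusions progressively. Whatever you learn, apply every quality filter in routine use.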